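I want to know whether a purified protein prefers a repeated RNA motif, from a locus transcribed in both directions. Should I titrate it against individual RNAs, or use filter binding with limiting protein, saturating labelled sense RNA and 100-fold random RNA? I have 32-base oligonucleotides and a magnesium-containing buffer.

Your filter assay offers one scarce partner to two takers, and even an unpromising taker can divert much of it. In guanidine synthesis, a bulky amine added merely as a base consumes intermediate meant for the real reactant.

I suspect that random RNA would similarly divert your protein, lowering retained label and making it seem indiscriminate. With DNA, 100-fold random competitor can erase a selective protein's gel shift, probably through sheer abundance, and the labelled strand may not be its favourite.

So choose the individual titrations. Measure sense RNA, antisense RNA, the duplex and scrambles matched for length and composition, with protein concentrations bracketing each dissociation constant. A real preference should appear as a lower constant. Call binding nonspecific among these RNAs only if the constants are similar.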